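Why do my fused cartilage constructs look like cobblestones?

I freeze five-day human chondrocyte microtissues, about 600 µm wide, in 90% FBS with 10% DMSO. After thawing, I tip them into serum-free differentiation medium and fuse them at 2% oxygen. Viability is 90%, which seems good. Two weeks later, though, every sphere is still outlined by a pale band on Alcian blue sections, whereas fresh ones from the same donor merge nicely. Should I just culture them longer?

I would thaw another vial and wash it differently, since these bands can persist. Your transfer probably killed the cells on each sphere's surface, leaving glycosaminoglycan-poor joints. At your diameter, losing the whole outer 10 µm still leaves (290/300)³, or about 90%, alive, assuming even cell density.

The suspected cause is oncotic shock, meaning that the osmotic pressure from serum proteins disappears too quickly. Take the DMSO away first and the protein afterwards. Thaw at 37 °C and keep all solutions warm.

1. Wash the 1 mL from the vial in 10 mL of medium with 90% FBS and no DMSO.
2. Move the spheres to 50% FBS for five minutes.
3. Give them five minutes in 10% FBS.
4. Wash and resuspend them in your serum-free medium.

Chondrocyte constructs can then look much like fresh ones. The evidence is thin and the explanation unproven, so run your old method and matched fresh spheres alongside. Look for a dead rim by confocal live/dead staining, including an ethanol-killed control, and compare seams and stained area after fourteen days.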